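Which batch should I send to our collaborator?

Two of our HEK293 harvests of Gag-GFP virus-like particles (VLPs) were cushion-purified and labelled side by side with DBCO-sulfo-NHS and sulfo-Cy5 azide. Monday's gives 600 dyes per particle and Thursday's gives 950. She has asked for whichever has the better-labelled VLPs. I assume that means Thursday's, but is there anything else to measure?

Best answer: Thursday's may just contain more extracellular vesicles. These accompany VLPs through the cushion and, despite their common origin, can soak up almost all the label. Both batches could consist mostly of Cy5-negative VLPs.

For each, find the fraction of tracked particles lacking GFP, f. Measure dyes per vesicle, E, using mock-transfected cultures with matching history, vesicle concentration and labelling conditions. If f × E reaches that batch's average, vesicles suffice to explain it. Then image both batches and choose by the proportion of GFP spots carrying Cy5, accepting that neither may be suitable.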